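After 48 hours, a plate of pooled E. coli mutants carries a thick lawn with a bare circle around a spot of sulfonamide. By day seven, colonies can dot that circle. They were resistant from the start, but grew too slowly under the drug to meet the usual deadline.

Slices of rat brain also keep their own time. Their ability to weaken synapses emerges over hours after dissection, and later in old animals, so an early test shows an age deficit that largely fades. On the plate and in the slice, scoring when the quick cases are ready underrates what the slow ones can do.

**Exercise**

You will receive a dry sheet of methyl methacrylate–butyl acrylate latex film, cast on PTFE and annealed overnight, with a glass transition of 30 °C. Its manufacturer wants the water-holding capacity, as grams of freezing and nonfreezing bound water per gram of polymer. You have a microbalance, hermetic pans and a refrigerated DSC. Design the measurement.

**Solution**

Capacity describes where a sample ends up, and a reading taken on the way there falls short. The dry sheet is our freshly spread plate or newly cut slice, and the freezing bound peak is the response that arrives late, probably because water penetrates slowly. Wetting the film in the pan and measuring promptly gives no such peak, despite thermal cycling. The manufacturer would also receive a total roughly 15–50% too low.

The analogies cannot supply the waiting time. The working figure, from a narrow range of acrylics, is a week. Immerse weighed pieces in excess deionized water for seven days before sealing them in pans, checking companions daily for a steady mass. At 5 °C/min, heat, cool and heat between −60 and 60 °C. On the next cooling, convert the heats near −20 °C and at −40 to −50 °C into free and freezing bound water, stating the enthalpy used. Subtract both from total water to get nonfreezing water, and divide by dry mass.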